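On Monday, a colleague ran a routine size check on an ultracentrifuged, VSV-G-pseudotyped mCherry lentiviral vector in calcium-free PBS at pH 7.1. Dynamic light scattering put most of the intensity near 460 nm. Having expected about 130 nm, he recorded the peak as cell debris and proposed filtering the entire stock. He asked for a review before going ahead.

Titrate serum into aliquots before filtering the stock. When serum protein is scarce, this vector can self-aggregate to 400-500 nm even in neutral, calcium-free buffer, so filtration could discard half of it.

Compare 0 and 10% serum at several vector dilutions, below pH 7.4, with serum-only blanks. Clusters should disperse as serum per virion increases. Because serum also scatters light, confirm with spare portions that treated vector keeps its signal through a 0.2 µm filter while untreated vector loses the large peak. Formulations vary, so check rather than assume.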